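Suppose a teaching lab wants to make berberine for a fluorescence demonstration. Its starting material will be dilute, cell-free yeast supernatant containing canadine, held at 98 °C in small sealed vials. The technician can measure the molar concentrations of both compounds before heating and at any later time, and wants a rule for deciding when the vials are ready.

Let S0 and P0 be the initial canadine and berberine, and S and P their later concentrations. Each starting canadine molecule is still measurable, has become berberine, or belongs to an unseen pool, U. Hence S0 = S + (P − P0) + U.

Rearranging gives net yield as (P − P0)/S0 = 1 − S/S0 − U/S0. Canadine loss therefore equals yield only when U is zero. In this supernatant, expect U to grow early and then supply berberine for many hours.

The technician should allow about 36 hours and remove the vials once berberine stops rising beyond replicate error between widely spaced samples.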